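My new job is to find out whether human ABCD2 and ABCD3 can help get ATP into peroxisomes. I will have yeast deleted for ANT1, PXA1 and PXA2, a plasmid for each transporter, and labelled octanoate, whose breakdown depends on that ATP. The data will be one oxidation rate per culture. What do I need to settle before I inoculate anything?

The carbon source matters most. I would normally reach for oleate, but neither protein significantly lifts octanoate oxidation in this strain after oleate growth, so I would write down two false negatives. Both lift it after ethanol growth. An ABCD1 control wouldn't warn me, because it responds either way. My baseline also has to share the medium, or I would be mixing up the effects of diet and transporter. I will put ABCD2, ABCD3 and empty-vector cells on ethanol overnight at 28°C and compare their rates the next day.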